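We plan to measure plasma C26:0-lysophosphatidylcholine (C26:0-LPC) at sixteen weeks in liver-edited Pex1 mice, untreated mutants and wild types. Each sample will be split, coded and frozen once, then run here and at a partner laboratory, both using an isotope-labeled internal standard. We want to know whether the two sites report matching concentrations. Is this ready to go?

Ion suppression might differ between instruments, but your labeled standard is there to compensate. I also paused over the use of a lone lipid in treated animals, since related pools turn over differently and one can miss the recovery of others. After liver correction, C26:0-LPC can stay at untreated levels for months, for reasons unknown, despite nearly normal total hepatic C26:0.

That may well happen in your mice, but it misleads only when the value is taken as evidence about rescue. You are comparing two measurements of the same plasma, and both aliquots will hold the same concentration whatever the liver has done. Your controls supply high and low values. Go ahead as planned, and plot the paired differences against their means.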